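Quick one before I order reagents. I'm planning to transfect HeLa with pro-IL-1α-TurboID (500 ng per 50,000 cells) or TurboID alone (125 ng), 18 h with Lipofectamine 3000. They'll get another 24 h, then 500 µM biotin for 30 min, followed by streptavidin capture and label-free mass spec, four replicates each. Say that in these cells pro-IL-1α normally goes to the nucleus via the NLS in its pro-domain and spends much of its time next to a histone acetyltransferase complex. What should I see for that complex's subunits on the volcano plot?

The fourfold difference in plasmid stands out, because more ligase in the fusion samples could make bystanders look enriched. However, the fusion plasmid is larger, and small, stable free TurboID usually accumulates more readily than a fusion, so using less control DNA should bring the protein levels closer together. Any remaining difference would shift most labelled proteins together, which normalisation largely handles. Free TurboID is also small enough, at about 35 kDa, to enter the nucleus, so it provides a background for nuclear proteins. I would keep your doses.

You should see the complex's subunits in the upper right of the volcano plot, with log2(fusion/TurboID alone) on the x-axis and −log10 P on the y-axis. TurboID labels accessible lysines within roughly 10 nm, so a fusion that spends much of its time beside the complex will biotinylate it far more than a freely diffusing enzyme will. Thirty minutes in 500 µM biotin is ample, and four replicates should resolve a consistent enrichment of a few fold.

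Expect several subunits to appear together, with the nearest and most exposed generally showing the strongest enrichment. Buried, distant or scarce subunits may fall short of significance or go undetected. Some may be found only in the fusion samples, so keep those when you filter for missing values. That cluster would be good evidence that pro-IL-1α sits close to the complex in living cells.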